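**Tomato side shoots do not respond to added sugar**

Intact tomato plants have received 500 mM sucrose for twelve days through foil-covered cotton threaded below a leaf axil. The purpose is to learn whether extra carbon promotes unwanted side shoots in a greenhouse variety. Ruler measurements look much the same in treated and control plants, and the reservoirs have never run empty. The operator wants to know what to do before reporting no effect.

Repeat at 500 mM, feeding through the leaf's cut central stalk, or rachis. Sugar at 300 mM and above can crystallize on cotton despite covering, so the intended dose may never have arrived. Diluting would leave that dose untested. On the leaf at the target axil, retain only the two basal leaflets and plunge the freshly cut rachis into a supported tube of solution. Keep it submerged, shorten it by 0.5 cm after seven days, and reimmerse immediately. This technique comes from rose, so first check tomato uptake by weighing tubes against an evaporation blank.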